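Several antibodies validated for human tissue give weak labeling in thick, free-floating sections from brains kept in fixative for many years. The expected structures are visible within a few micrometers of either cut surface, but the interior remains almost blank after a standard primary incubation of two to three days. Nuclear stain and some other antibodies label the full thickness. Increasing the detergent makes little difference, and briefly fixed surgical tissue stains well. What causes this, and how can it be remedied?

The likeliest cause is restricted diffusion through heavily cross-linked tissue, which repeated rounds of fresh primary can often overcome. Years in formaldehyde tighten the protein network and mask epitopes, which detergent cannot reverse because it mainly removes lipid. Small nuclear dyes pass easily, while antibodies differ in their sensitivity to both effects. A second contributor is depletion, in which an abundant target captures the antibody near the surface.

To locate the problem, cut across a stained section and restain the exposed face. Labeling across its center confirms that the antigen survives and access is limiting. If secondary alone restores the signal, that is the step to lengthen.

Try these remedies in order:

1. Give successive 72-hour rounds of fresh primary at the usual dilution, in ample volume at 4 °C with shaking. Start with two rounds for 50 µm sections, or three plus a second two-hour round of secondary for 100 µm. Compare adjacent sections and use the fewest rounds that label evenly through a confocal stack. Exposing sections in PBS to UV for 18 to 24 hours beforehand reduces autofluorescence that hides weak signal.
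2. Wash out residual fixative overnight, then retrieve in pH 9 Tris-EDTA or pH 6 citrate at 80 °C for 30 minutes. Fragile sections may do better at 60 °C overnight.
3. Run the primary for one week at room temperature with agitation and 0.02% azide. Allow two days for the secondary, ideally as a Fab fragment.
4. If heat fails, titrate a brief pepsin or proteinase K digestion on spare tissue, since it can destroy epitopes.

If the core remains blank, try another antibody against the same target, cut 10 to 20 µm sections or restrict measurements to a depth shown to label evenly in every specimen.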